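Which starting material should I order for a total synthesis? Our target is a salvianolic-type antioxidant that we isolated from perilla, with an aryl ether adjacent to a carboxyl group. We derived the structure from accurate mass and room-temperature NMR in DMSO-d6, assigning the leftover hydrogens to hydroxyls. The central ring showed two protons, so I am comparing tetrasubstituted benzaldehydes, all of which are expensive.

**Best answer:** Confirm that ring before buying anything, because it may be trisubstituted. With this class, DMSO-d6 spectra can look excellent while individual aromatic and oxymethine protons are too broad to see. Two visible protons means two or more, and some of your leftover hydrogens may sit on carbon. Spike the NMR sample with a few microlitres of D2O and repeat the count, including broad newcomers. If protons, carbons or correlations are still unaccounted for, collect HSQC and HMBC at roughly 328 K. Choose your building block from the resulting substitution pattern.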